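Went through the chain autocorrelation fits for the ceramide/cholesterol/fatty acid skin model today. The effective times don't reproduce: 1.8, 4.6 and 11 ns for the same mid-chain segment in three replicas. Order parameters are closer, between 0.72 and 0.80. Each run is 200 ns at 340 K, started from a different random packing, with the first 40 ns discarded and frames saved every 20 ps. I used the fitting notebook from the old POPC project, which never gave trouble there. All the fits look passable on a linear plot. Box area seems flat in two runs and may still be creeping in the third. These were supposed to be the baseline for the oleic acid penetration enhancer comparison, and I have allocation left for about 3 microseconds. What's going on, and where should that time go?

The likeliest problem is that the POPC notebook is fitting a decay that these runs don't resolve. Order parameters of 0.72 to 0.80 indicate gel-like chains, with a high correlation plateau and slow rearrangements. Small plateau errors can then change the integrated time severalfold while the fit still looks fine.

Before spending any allocation, I'd check these in order:

1. Test the plateau and fit window. See whether the notebook assumes decay to zero, fixes the plateau or integrates a noisy tail. Plot the plateau-subtracted curves on log axes, then refit with 5, 10 and 20 ns windows. If the raw curves agree but the times differ, it's the analysis. Times that grow with the window mean the tail is unresolved.
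2. Look for incomplete equilibration. Compare the first and last 80 ns retained, including tilt, thickness and hydrogen bonding, since flat area alone proves little. Drift calls for longer runs and a later discard, especially in the third replica.
3. Check for trapped packings. Replicas that are individually steady but mutually different suggest this. Compare cholesterol clustering and ceramide conformations, and analyse each lipid species separately. Annealing or more independent starts will help more than extension here.

The 20 ps spacing misses the fastest decay but cannot explain this spread.

I'd first extend each replica by 200 ns, costing 0.6 µs. If they converge, take them to 600 ns each for another 0.6 µs, leaving 1.8 µs for three matching oleic acid runs. If they stay apart, spend that second 0.6 µs on annealing instead, heating to around 360 K and cooling slowly while checking that the lamellae survive. Prepare the oleic acid systems the same way.

The effective time may never converge within this budget. In that case, compare order parameters, gauche fractions and the correlation remaining at fixed lags such as 1 and 10 ns, with uncertainties taken across replicas. Those can still show whether oleic acid loosens the chains.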